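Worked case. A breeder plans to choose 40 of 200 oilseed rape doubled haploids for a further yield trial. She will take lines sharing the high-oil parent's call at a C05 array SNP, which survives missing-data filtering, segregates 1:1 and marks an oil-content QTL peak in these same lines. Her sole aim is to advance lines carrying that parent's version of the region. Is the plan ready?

As with many polyploid assays, the probe may have more than one sequence to bind. If a parent has lost the intended segment, a tidy alternative call can still appear, probably from the homoeologue, while the neighbouring probes that expose the loss are filtered away. This misleads anyone who takes the call as proof that both parents possess the gene, and sets out to compare their alleles.

The breeder makes no such inference. She needs the call only to identify which parent contributed the region. Even if one version is a deletion or an A-for-C replacement, the marker follows its inheritance, and the association with oil content comes from the very lines being selected. Discovering a replacement would change nothing on her list.

The plan is ready. She should sort the lines by their existing calls, choose 40 from the favourable class, and sow the trial.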